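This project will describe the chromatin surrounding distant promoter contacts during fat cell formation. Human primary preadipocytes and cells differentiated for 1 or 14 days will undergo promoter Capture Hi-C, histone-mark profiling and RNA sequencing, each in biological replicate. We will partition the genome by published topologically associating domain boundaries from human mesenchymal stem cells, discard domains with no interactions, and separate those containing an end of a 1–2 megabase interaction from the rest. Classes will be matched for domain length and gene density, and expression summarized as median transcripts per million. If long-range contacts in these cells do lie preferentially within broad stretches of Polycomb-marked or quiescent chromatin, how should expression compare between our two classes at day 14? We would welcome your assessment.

The straightforward expectation is lower expression at day 14 in domains containing an end of a 1–2 megabase interaction. Genes in Polycomb-marked or quiescent chromatin are generally silent or weakly transcribed, and matching for length and gene density removes two major alternative explanations for a difference.

The borrowed boundaries could undo this if they placed a large share of genes and contact ends in unrelated regions. However, domain boundaries are largely shared between closely related cell types, and mesenchymal stem cells are close relatives of preadipocytes. Differentiation changes contacts and activity within domains much more than it moves their edges. The repressed stretches are also broad, so a modestly shifted boundary would reassign few genes. Because both classes use one partition, drawn independently of these expression data, occasional errors would slightly dilute the contrast without reversing it.

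The expectation therefore holds. Domains with long-range contacts should show lower median transcripts per million than the matched remaining domains, although the distributions will overlap.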